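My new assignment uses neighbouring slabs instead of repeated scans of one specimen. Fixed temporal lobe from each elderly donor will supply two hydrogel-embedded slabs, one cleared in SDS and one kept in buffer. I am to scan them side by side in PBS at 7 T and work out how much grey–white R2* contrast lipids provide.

Sharing a session does not match my slabs for swelling: the cleared one may reach three times its former volume. I know that such tissue recovers some contrast when 47.5% thiodiethanol returns it to about its old size, so a featureless map in PBS cannot show that lipids supplied everything. I will rescan it equilibrated in that liquid, unstained, at identical temperature and settings, and log volumes. That checks for recovery, though it is untried as a lipid measure and introduces another solvent. I will give both deficits relative to the control, naming neither a lipid fraction.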